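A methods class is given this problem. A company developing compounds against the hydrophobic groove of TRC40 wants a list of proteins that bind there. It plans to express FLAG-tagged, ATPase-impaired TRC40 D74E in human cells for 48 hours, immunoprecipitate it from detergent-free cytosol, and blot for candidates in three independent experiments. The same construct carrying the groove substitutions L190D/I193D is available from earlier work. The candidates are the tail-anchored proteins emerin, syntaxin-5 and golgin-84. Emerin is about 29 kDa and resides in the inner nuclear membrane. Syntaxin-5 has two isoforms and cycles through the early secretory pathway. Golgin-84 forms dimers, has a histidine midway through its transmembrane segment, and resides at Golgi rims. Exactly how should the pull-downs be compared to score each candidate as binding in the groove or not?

The natural comparison is D74E against D74E/L190D/I193D, with loss of a candidate meaning groove binding. Before adopting it, we should consider what 48 hours of each bait does to the cell.

Tail-anchored proteins normally pass through the cytosol briefly. D74E captures them but releases them poorly, so it creates much of the soluble pool we then sample. A client that the groove mutant cannot hold may be inserted by another route, aggregate or be degraded. If we divide recovered candidate by its cytosolic input, both numbers could fall together and cancel a real effect. We should therefore normalize to recovered bait, and check whole-cell levels for changes in supply.

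Could the candidates' differences mislead us? Emerin's size and the three final destinations matter little, since we are catching proteins before insertion. Syntaxin-5's isoforms share an anchor, and golgin-84 dimers would still need their anchors shielded. The absence of detergent preserves these hydrophobic contacts.

The harder question is whether the mutant rejects every client. Two aspartates make the groove less hydrophobic without removing it. Golgin-84's histidine could tolerate, or even pair with, an introduced aspartate, so it might remain bound within the altered groove. Abundant bait could also mask weakened affinity, particularly once other clients stop competing, and mixed dimers with endogenous TRC40 might retain some binding. These are only possibilities, but they mean that persistence cannot establish binding elsewhere.

We should run both baits side by side from equal cell numbers at similar expression, blotting whole-cell lysate, cytosol and eluate in the linear range. For each candidate, we subtract an empty-vector background, divide by recovered FLAG, and compare mutant with D74E within each of the three experiments. Enrichment with D74E and reproducible loss with the mutant scores as groove-dependent, provided reduced total protein cannot explain it. Enrichment with both scores as unresolved, and no enrichment as not detected.

We can be fairly confident that emerin and syntaxin-5 will drop, but much less so for golgin-84. If it persists, we should test whether replacing its transmembrane segment with a hydrophilic one abolishes binding before excluding it from the list.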